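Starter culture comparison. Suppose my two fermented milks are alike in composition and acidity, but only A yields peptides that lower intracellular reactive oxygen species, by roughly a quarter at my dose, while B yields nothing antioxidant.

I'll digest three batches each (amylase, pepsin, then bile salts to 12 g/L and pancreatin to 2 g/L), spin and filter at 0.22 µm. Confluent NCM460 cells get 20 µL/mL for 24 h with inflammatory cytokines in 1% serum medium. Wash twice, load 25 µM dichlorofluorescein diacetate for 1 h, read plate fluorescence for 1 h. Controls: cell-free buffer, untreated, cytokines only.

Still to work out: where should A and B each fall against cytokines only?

The plate dichlorofluorescein assay suits defined compounds on intact, attached cells. It assumes that wells retain similar cell numbers, esterase activity and dye. Your digests contain detergent and active proteases, both of which pass the filter, so leakage or detachment could imitate protection.

The fiftyfold dilution leaves 40 µg/mL pancreatin and 0.24 g/L bile salts, roughly 0.5 mM. Only a small part of pancreatin is active protease, and even 1% serum supplies inhibitors, while milk peptides compete as substrates. Ordinary, mostly conjugated bile salts at this level are below the millimolar concentrations that disrupt membranes. Losing anything like a quarter of a confluent layer therefore seems unlikely.

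Bile can also stimulate oxidant production, but this mainly concerns unconjugated, hydrophobic species. Check your reagent's label, because a mixture containing half deoxycholate would deliver roughly 0.3 mM, enough to stress or injure cells in both groups.

With ordinary conjugated bile, I expect B to sit close to cytokines only and A roughly a quarter below both, after background subtraction. A against B is your cleanest comparison, since they share the digestion reagents and milk background. If your bile is rich in deoxycholate, first test a milk-free digest with a viability readout, because both positions could shift.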